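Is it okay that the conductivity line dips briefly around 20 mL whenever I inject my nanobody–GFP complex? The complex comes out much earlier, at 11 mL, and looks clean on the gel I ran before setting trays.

Yes, that's normal. Assuming a 24 mL column, 20 mL is about where small molecules elute, so the dip is just your sample buffer coming through with less salt than the running buffer. Glycerol in the sample can also lower the conductivity. Your complex at 11 mL is well clear of it and has already exchanged into running buffer, so go ahead with the trays.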